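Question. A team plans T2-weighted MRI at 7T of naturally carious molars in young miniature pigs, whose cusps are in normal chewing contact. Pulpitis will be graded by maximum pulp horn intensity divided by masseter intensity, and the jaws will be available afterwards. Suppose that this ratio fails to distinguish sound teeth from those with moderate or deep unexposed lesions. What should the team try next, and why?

Model answer. A maximum describes only the most intense point in a region. If a normal structure already occupies that position, disease can take over much of the surrounding tissue without changing the number. Extra averaging or more subjects cannot recover spatial information that the measure throws away.

The horn may be such a structure. It is routinely bright in sound molars of young rats, for which wear of the cusps is a plausible but unproven explanation. Should pigs share this, the team might wrongly conclude that deep lesions cause no inflammation, or that MRI can't show any.

The rat pattern suggests where to look, although it needs confirming in pigs. There, brightness limited to the horn does not indicate early pulpitis. Advancing inflammation occupies more of the coronal pulp at much the same peak intensity, and the most severe inflammation, at an exposure, is focally dark.

The team should first inspect sound teeth of the same age for bright horns, and then reread adjacent slices for extent, noting dark zones separately. They could calculate the fraction of coronal pulp above a muscle-normalized threshold set from sound controls. As this measure is unvalidated, they should accept it only if held-out sound teeth stay negative and the enlarged areas match inflammatory cells in sections.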